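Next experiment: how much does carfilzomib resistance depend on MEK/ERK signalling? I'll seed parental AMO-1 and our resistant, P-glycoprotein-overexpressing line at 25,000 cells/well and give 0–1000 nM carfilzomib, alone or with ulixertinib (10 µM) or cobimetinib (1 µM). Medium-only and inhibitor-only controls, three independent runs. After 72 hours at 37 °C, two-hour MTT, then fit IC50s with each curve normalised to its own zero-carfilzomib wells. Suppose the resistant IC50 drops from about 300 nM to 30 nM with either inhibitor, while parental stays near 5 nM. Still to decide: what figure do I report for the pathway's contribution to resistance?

P-glycoprotein exports carfilzomib, so anything that slows the pump will sensitise the resistant line. Many kinase inhibitors compete for or inhibit it at micromolar concentrations, and both of mine could plausibly do so. Pump inhibition predicts exactly this pattern, including the unchanged parental IC50. Normalisation removes inhibitor-only toxicity but cannot separate the mechanisms.

I therefore can't report a figure for the pathway's contribution, only tenfold sensitisation, with resistance falling from 60-fold to sixfold. To assign it, I'll measure rhodamine 123 efflux after brief exposure to each inhibitor, using tariquidar as a positive control, then test whether ERK knockdown or the lowest doses that suppress signalling reproduce the shift.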